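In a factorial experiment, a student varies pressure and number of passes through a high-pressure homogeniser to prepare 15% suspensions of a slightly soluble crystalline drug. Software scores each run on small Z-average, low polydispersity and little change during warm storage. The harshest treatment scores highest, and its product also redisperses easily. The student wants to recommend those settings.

Question 1. Does the score establish stability?

It does not. Sparse needles can settle or escape sampling while light scattering reports unchanged nanoparticles. Redispersion only addresses caking.

Question 2. Why might the winner be most vulnerable?

Its finer particles are more soluble and feed larger crystals, especially when warm.

Question 3. What must precede ranking?

Examine redispersed, undiluted samples microscopically at 200× and 500×, both fresh and after ten days sealed at room temperature and 40 °C. Reject runs with needles longer than 2 µm, whatever their score, and rank only the rest.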